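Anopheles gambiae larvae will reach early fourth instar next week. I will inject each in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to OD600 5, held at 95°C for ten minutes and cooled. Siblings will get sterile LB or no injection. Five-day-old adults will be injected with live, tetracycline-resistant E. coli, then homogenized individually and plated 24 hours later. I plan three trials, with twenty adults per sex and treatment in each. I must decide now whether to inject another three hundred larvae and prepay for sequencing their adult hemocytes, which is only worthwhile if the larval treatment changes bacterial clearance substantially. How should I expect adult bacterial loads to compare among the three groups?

Ten minutes at 95°C will kill the E. coli, so these larvae will receive a single dose of bacterial material with no infection to follow. The dose itself should be ample. At roughly 800 million cells per millilitre per OD unit, 69 nL at OD 5 contains nearly 300,000 cells. Peptidoglycan survives that heating, so we can expect the larvae to recognise it and respond.

What matters is whether the response lasts. The rest of the fourth instar, pupation and five days of adulthood put the challenge about eight or nine days later. During that time, hemocytes and enzymes will dispose of the debris, antimicrobial peptide expression should subside, and metamorphosis will remodel the tissues. Live bacteria in the larval hemocoel can persist into the adult and keep stimulating immunity, and live larval infection can improve adult clearance. Dead cells cannot renew the stimulus, so we would be relying on leftover fragments or a durable change in hemocytes. That is possible, but there is a considerable risk that little effect remains.

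Wounding and broth could have effects of their own, although a healed puncture and a tiny volume of LB should fade at least as quickly, and the two control groups will reveal any exception. Nor is sample size likely to conceal a large benefit. With sixty adults per sex and treatment, a scatter of, say, half a log unit would give a standard error near 0.09 logs for a difference, enough to detect a two- to threefold change if the trials agree.

We should therefore expect similar adult loads in all three groups, with no substantial reduction after heat-killed bacteria. We can be moderately confident of that, since immune priming varies among insects and microbes. We should run the three plating trials without injecting the extra three hundred larvae or prepaying for sequencing, and return to the hemocytes only if clearance consistently beats both controls.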